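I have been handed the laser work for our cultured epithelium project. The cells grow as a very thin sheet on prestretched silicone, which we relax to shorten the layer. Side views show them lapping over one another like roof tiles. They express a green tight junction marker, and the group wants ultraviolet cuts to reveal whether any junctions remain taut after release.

The roof tile arrangement is what catches my attention. With so little height, one cell's nucleus could sit just under another's junction, within reach of the pulse. In fly amnioserosa, nuclear hits go with outward movement although the tissue mostly moves inward. Here that would look exactly like the taut junctions I am meant to find.

So I need a red histone label first. I will measure the reach of the damage on a spare membrane, then scan down through each target just before shooting and reject any with a nucleus in range. Afterwards I will scan again and code the files, so that I judge nuclear injury without knowing which way things moved. Hits get their own column.

I cannot assume a correlation from flies holds in culture. I will aim some shots over nuclei intentionally and compare their direction with the clear ones. Uncut sheets should show little drift, and stretched sheets should recoil over the same interval. I will suggest residual tension only if released sheets move outward with their nuclei unharmed.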